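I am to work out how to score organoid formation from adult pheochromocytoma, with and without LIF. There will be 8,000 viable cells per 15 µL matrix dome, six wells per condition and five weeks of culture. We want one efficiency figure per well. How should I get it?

Any efficiency depends on where I stop counting. If a distinctive group lies past that line, the total drops, perhaps unequally between conditions. Countries that bill emergency heart attack deaths as outpatient visits get flattering inpatient mortality this way.

My tempting line is the dome's edge. But these organoids can arise beyond it from about day 14, while cells inside contract into a dense cluster. I could score a productive well as holding one huge organoid, or mistake altered migration for altered formation.

So I'll scan entire wells at plating and weekly, feed by hand, and check the spent medium. Using one size threshold, I'll count organoids inside and outside separately, exclude plated aggregates and dense clusters, and divide the total by viable cells plated.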